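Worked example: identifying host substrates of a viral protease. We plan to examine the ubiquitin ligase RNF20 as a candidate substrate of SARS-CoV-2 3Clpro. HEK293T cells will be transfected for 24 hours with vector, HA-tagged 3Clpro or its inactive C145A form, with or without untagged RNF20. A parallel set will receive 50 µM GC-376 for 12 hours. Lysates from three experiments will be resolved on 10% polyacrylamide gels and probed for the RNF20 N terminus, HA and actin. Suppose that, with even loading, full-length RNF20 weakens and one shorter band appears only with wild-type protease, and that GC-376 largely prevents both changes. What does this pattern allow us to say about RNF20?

The pattern shows that RNF20 is cleaved in these cells in a way that depends on the catalytic activity of 3Clpro, making it a strong candidate substrate.

Loss of full-length protein alone could reflect reduced expression or toxicity. The accompanying discrete, shorter band points to proteolysis. Because the antibody recognises the N terminus, that band is the N-terminal fragment, and its size gives an approximate position for the cut. The C-terminal piece would not be detected.

Two independent controls tie the cleavage to catalysis. C145A, with its expression checked by the HA blot, supplies the protein without its catalytic cysteine. GC-376 inhibits the wild-type enzyme chemically. Some residual fragment is reasonable, since cleavage could occur before the drug was added.

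Could plasmid expression force a cut that would never happen during infection? Protease abundance and location can differ between the two settings, so this would matter for a claim about infected cells. The present question is whether active 3Clpro can bring about RNF20 cleavage, and high expression does not undermine that result, since the inactive construct is delivered in the same way and produces no fragment.

We can therefore report 3Clpro-dependent cleavage of RNF20 in HEK293T cells, yielding a detectable N-terminal fragment. Mapping the site and cutting purified RNF20 would establish direct cleavage, and blotting infected cells would extend the finding to infection.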